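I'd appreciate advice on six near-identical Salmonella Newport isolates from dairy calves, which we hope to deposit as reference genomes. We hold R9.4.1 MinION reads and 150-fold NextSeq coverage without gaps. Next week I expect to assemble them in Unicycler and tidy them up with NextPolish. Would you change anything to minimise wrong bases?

I would give each assembly a single pass of the long-read polisher medaka, with the model suited to your basecaller, before four passes of NextPolish. Newport genomes built from such reads by Unicycler keep a few dozen errors under your plan, but only a handful this way.

Expect medaka's own output to contain a couple of thousand errors. NextPolish repairs almost all of them, so that spike is no reason to drop the step. Take all six through both stages and deposit the sequences that come out last.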